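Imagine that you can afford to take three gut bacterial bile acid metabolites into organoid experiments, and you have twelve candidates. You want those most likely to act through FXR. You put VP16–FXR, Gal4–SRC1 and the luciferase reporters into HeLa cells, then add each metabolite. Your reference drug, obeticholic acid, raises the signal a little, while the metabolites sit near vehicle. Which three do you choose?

You cannot choose yet. FXR can need extra RXR to show coactivator recruitment, even when Gal4 does the DNA binding. Without it, a powerful drug may scrape through while weaker agonists look dead. So add unfused RXRα plasmid, titrating around 5 ng per well in 96-well format, alongside wells without it. Test vehicle and known strong and weak agonists, because the requirement is not established for every system. Take the lowest dose that works reproducibly, retest all twelve, and rank their firefly/Renilla ratios relative to vehicle with the same plasmids.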